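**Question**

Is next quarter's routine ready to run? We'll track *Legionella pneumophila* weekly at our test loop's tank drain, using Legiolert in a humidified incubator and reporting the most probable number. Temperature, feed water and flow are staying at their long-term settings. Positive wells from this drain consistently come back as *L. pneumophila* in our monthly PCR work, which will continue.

**Best answer**

People usually ask about trays drying during the week's incubation, but your humidified incubator covers that.

More interesting is that, in most weeks, a single signal will identify your organism. That goes wrong when a test is carried into a community containing unexamined species that give the same signal. Other bacteria can saturate Legiolert trays at one port while the tank gives true positives, which is why an unfamiliar sampling point needs random positive wells confirmed from every tray.

You aren't carrying the test anywhere new, however. An independent method keeps identifying the growth from this very drain, under the conditions you'll be using. Consistent confirmation at a stable location is just where less frequent checking is reasonable. Run the plan as written.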